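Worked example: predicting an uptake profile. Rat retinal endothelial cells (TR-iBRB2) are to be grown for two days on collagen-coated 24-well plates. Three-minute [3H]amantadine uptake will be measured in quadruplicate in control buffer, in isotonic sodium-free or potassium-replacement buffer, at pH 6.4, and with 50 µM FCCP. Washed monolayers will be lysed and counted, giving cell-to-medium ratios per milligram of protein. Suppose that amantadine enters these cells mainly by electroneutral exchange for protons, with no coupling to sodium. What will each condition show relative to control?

Let's draw one amantadine cation going in and one proton coming out. No net charge moves, so we need to follow the pH gradient. With cytosol near 7.2 and buffer at 7.4, protons are about 1.6 times more concentrated inside. At external pH 6.4 they are about six times more concentrated outside, a tenfold shift against uptake. Acidic vesicles add capacity: at pH 5, even 1% of the cell volume can hold more amantadine than the cytosol.

Does anything run out? A well holds roughly 0.5 µL of cells under a few hundred microlitres of buffer, so even twentyfold accumulation removes only a few percent of the label. Tracer exchange also cannot exhaust cytosolic buffering of tens of millimolar per pH unit.

Could our treatments change pH indirectly? Removing sodium stops sodium-proton exchange, but against that buffering we expect only a small drift in three minutes. FCCP acts within seconds to a minute, dissipating proton gradients, including those of the vesicles, and draining ATP. It could acidify the cytosol somewhat and briefly favour entry, but over three minutes the loss of sustained gradients and vesicular storage is likely to win.

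We should also ask whether we are simply killing cells. To mimic a halving of uptake, about half would have to become leaky while remaining attached, since detached cells drop out of both counts and protein. Isotonic substitutions, pH 6.4 and FCCP generally need tens of minutes to hours to do that, so three minutes is too short.

We therefore expect uptake close to control in sodium-free buffer and in potassium-replacement buffer, because neither sodium nor voltage drives the exchanger. Uptake should fall markedly at pH 6.4, though probably by less than tenfold, and should also fall with FCCP. These decreases reflect altered proton gradients in intact cells, although the FCCP effect is not specific to the plasma membrane.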